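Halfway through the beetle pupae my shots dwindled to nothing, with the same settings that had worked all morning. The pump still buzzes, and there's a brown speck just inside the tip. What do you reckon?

Your needle is almost certainly clogged, probably with melanized haemolymph or a bit of tissue. Insect haemolymph browns and clots quickly once it creeps into the tip, which fits both the speck and the gradual fade.

The quickest fix is a fresh needle. If your solution is precious, first dip the tip in sterile water or saline and give it a few longer pulses, well away from the pupae. Failing that, snip off just enough glass with fine forceps to remove the speck, provided the tip stays fine and sharp. Recheck the drop size in oil after any of these, because a wider opening can deliver much more. Don't carry on at higher pressure, as the plug may let go inside an animal.

If a fresh needle gives nothing either, look for an air leak at the holder seal or a loose or split tube, since a pump can buzz without building pressure. Soapy water on the joints will show it.

To keep it from recurring, rinse the tip and fire a waste shot every few pupae and after pauses. Use slight balance pressure if you have it, and spin your solution for a few minutes before loading. Mark the pupae injected since the shots began to dwindle, and leave them out or score them separately, as they were probably underdosed.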